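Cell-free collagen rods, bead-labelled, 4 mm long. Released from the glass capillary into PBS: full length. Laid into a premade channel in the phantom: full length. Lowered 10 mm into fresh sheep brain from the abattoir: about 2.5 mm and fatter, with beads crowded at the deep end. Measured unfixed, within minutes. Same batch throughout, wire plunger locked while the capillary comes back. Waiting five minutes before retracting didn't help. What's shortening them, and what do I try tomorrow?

Most likely, brain is entering the open capillary on the way down and ramming the rod against the locked plunger. That would crowd the beads at the deep end, and neither PBS nor a premade channel pushes anything into the tip. Tissue rebounding after release is less likely, since waiting didn't help.

Tomorrow I would run these in order, with three to five rods each:

1. Lower a loaded capillary 10 mm and bring it out without releasing, keeping the plunger fixed relative to the glass. Photograph it before and after. A shortened rod or tissue in the tip shows that the damage happens on entry.
2. Keep tissue out with a breakaway sheath. Close about 20 mm of thin, close-fitting polyurethane tubing at one end with a bag sealer. Trim the seal to 0.5 mm and slit it lengthwise three times so it vents and tears. Slide it over the loaded capillary, lower to depth, pull the sheath up to tear it, then retract both over the fixed plunger. It widens the track slightly and may chip glass, so check in the phantom that it opens with a gentle pull.
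3. Without suitable tubing, open the pia and make a track to full depth with a solid, rounded stylet matching the capillary's outer diameter. Follow it with the loaded capillary at 1 to 2 mm per minute, then release as usual.
4. If the track closes and the tip still plugs, insert a thin-walled guide cannula with a flush stylet. Remove the stylet slowly, pass the loaded capillary to the guide's tip, and retract both tubes over the fixed plunger. The track is slightly wider, but the rod never meets tissue on the way down.
5. If the rod is intact in the first test, look at the release. Film a flag on the wire against the frame to catch slipping or bowing, and brace it if it moves. If it stays still, suspect tissue recoil, so make the track 1 mm deeper than the target and retract at about 0.5 mm per minute.

If entry damage persists, try a short plug of chilled 10% gelatin in the tip, with the brain at 37 °C so it melts before release. Stiffer collagen is the last resort, since it may hinder neurite growth later.

Use a fresh site each time and keep the brain moist, because a dry surface dimples more.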